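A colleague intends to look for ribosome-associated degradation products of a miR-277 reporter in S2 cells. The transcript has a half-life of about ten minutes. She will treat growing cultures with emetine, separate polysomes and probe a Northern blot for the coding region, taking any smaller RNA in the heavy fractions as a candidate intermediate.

Her plan risks missing the products. In S2 cells, such a reporter's fragments are faint under emetine alone but conspicuous if transcription is briefly blocked first. She should add separate 5′ and 3′ probes to identify truncation, plus a mutated-site construct to test microRNA dependence. Her write-up should leave open how much signal arises during emetine treatment. The essential revision is the harvest: as a starting schedule, she should give 5 µg/mL actinomycin D for ten minutes, one half-life, and then 100 µg/mL emetine for ten more.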